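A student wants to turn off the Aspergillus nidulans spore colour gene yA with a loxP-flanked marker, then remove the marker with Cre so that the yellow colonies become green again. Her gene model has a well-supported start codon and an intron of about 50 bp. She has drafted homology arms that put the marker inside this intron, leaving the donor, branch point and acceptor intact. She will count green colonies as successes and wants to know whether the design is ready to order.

**1. Will removing the marker bring back full colour?**

It may not. Cre leaves a 34 bp loxP plus any cloning sequence outside the two sites. In so short an intron, this scar can substantially impair the gene despite intact splice signals. Its inverted repeats might form a hairpin that hinders splicing, although that explanation is untested. Correct excisants could colour late and weakly, and be counted as failures.

**2. Where should the arms meet instead?**

They should meet about 7 bp upstream of the start codon, deleting nothing. The full cassette still silences the gene by separating promoter from coding sequence, but the scar can be nearly harmless. She should use directly repeated loxP sites, minimise cloning remnants and orient the scar to add no start codon.

**3. How can she check the choice?**

Evidence is limited and results differ between labs. She should confirm excisants by PCR, grow several beside the wild type and disrupted parent from equal inocula, and set her scoring day and threshold from colour onset and intensity.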